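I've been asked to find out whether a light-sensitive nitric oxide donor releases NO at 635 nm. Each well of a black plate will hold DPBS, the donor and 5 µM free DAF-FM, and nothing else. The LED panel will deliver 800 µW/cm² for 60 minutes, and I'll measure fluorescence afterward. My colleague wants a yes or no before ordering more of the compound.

There are no cells in these wells, and that settles my buffer choice. I would worry about plain DPBS if I were illuminating dye-loaded hTERT-RPE cells. Their signal climbs with pyruvate, holds level without substrate and drops with succinate, for reasons nobody has pinned down. For them, I would add 8 mM sodium pyruvate and test any other fuel beside it.

Here the NO would come from the donor's own photochemistry, and nothing in the well metabolizes fuel. I have no reason to add pyruvate or compare substrates. Free DAF-FM is also the right form, since it needs no esterases.

I'll put illuminated and foil-covered donor wells on one plate, so that the covered ones account for release in the dark. Dye-only wells under both conditions will show what light does to the probe, and donor-only wells will reveal any fluorescence from the compound.

I'll go ahead in plain DPBS. If illuminated donor wells exceed covered ones by more than those blanks and the replicate scatter explain, my answer will be yes.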